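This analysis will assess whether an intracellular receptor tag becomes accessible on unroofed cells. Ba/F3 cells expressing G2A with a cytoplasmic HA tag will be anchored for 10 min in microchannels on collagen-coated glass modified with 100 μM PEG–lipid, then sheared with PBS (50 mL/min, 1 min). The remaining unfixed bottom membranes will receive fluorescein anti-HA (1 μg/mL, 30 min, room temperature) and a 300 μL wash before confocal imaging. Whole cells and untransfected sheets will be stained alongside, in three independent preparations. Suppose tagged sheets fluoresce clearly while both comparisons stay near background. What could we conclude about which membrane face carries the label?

Let's draw the layers: glass, collagen, PEG–lipid, then the membrane, with its extracellular face down. Shearing removes the cell body and leaves the cytoplasmic face looking up into the channel. The bilayer is only about 5 nm thick, so confocal imaging cannot separate its faces, and we have to argue from where the antibody can bind.

Could antibody creep underneath and label the outer face? An IgG is roughly 10 nm across, and some might enter the hydrated gap in 30 minutes. To survive the wash, though, it needs something to hold it. Outward-facing HA would have lit up the whole cells, while trapping in the PEG, or fluorescein conjugate sticking to collagen or exposed cytoskeleton, would have lit up the untransfected sheets. Both are near background, so these routes contribute little.

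Could the preparation itself turn the tag around? The PEG–lipid inserts into the outer leaflet and could act as a mild detergent if left free, but the dark whole cells show that anchoring has not made them leaky to antibody. Shear may curl edges or leave a few vesicles, which would give rims and spots, but it will not flip a seven-helix receptor across an anchored sheet. PBS removes soluble and loosely bound proteins, whereas our tag is covalently part of an integral one. Bivalent antibody may cluster unfixed receptors at room temperature, making the staining patchy without changing its side. The wash and any fluorescein bleaching can only weaken a signal that we already see clearly.

So we can conclude that the label is on the HA tag at the exposed cytoplasmic face, made accessible by unroofing. That assignment rests on the tag's known position and the two negative comparisons, and it holds even if some antibody gets beneath the sheet.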